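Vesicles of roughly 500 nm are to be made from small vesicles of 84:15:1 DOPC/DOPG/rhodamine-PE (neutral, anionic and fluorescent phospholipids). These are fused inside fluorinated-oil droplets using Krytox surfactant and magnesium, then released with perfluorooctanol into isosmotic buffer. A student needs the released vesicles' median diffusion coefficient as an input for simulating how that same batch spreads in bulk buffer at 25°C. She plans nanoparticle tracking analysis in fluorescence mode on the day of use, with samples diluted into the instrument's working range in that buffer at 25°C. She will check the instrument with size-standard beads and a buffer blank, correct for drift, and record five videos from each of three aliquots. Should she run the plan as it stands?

My first thought is that these vesicles may not be pure lipid. Krytox, oil or perfluorooctanol could remain in the membrane, and magnesium could stay associated with the DOPG. That would matter if she wanted the properties of a clean bilayer. But she wants to know how this very batch diffuses, so whatever it carries belongs in the measurement. Tracking also gets diffusion directly from displacements, without needing assumptions about composition or shape.

Can the instrument follow them? A 500 nm sphere in a water-like buffer at 25°C should diffuse at about 1 µm²/s. At around 30 frames per second, that gives steps of roughly 250 nm along each axis, comfortably measurable for a bright particle. One percent rhodamine-PE means about twenty thousand dyes per vesicle, so I'd expect usable tracks despite some bleaching. Unlabeled dust, bare oil droplets and surfactant micelles won't show in fluorescence.

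What about small vesicles that never fused? They could pull the median upward, but they would be among the released vesicles whose spreading she is simulating, and that is a reason to measure the batch instead of calculating from its nominal size. Even a 100 nm vesicle would carry nearly a thousand dyes, so I'd expect those to be detectable too. Tracking counts individual particles, which suits the median she wants.

Could the measurement change the sample? Dilution is into the same isosmotic buffer, so there is no osmotic shock, and these long-chain phospholipids are far too insoluble for the vesicles to dissolve. Settling shouldn't matter either, since even a density excess of 0.1 g/mL gives only about 15 nm per second. Temperature and viscosity match the simulation, and measuring on the day of use limits ageing.

That leaves drift, calibration, background and sampling variation, which her correction, beads, blank and fifteen videos across three aliquots already address. Independent preparations would only be needed for a claim about the method in general.

She is measuring the quantity she needs, on the right batch and under the right conditions, so she should run the plan as it stands.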